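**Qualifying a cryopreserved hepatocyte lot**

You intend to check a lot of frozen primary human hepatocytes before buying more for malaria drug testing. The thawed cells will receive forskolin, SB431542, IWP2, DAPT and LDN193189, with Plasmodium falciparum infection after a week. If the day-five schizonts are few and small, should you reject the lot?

Rejecting it now could blame the cells for the medium's effect. In fresh human hepatocytes cultured for a week, this cocktail poorly supports schizont number and size, despite three ingredients helping individually. That is not established for cryopreserved cells, so check yours.

Beside the cocktail, run B27 medium with one additive: either SB431542 (10 µM) or DAPT (5 µM) for numbers, or IWP2 (0.5 µM) for size and maturation. Match the lot, parasite batch and solvent. Compare day-five counts and sizes, and judge the lot in the better medium.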